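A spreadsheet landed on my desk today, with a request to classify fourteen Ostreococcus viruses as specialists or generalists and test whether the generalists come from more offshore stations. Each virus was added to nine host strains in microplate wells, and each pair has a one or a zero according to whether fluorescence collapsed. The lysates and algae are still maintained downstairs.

Most people would sum each row and plot it against distance offshore. I can't trust those sums yet, because a virus that looks like a specialist in wells may clear several more hosts in soft agarose. The opposite occasionally happens too.

I'll request every pair again, in wells and as spots on 0.15% agarose lawns, from shared cultures and lysates under matching conditions. Then I'll calculate breadth and fit the offshore trend once per format. No general correction factor exists. If the trend appears in only one format, my conclusion must say so.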